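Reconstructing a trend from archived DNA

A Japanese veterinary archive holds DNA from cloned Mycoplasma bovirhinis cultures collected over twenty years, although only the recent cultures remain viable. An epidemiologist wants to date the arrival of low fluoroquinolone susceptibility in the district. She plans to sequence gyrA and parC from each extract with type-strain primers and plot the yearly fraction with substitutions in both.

The primers all come from the type strain, whereas Japanese field isolates usually also carry a divergent homolog, parC′. Ser80 changes confined to it leave parC reading as wild type. Among GyrA Ser83 mutants, it follows that:

Observed double mutants = all double mutants − those with Ser80 changed only in ParC′.

That loss can be around half and could delay the apparent arrival. Amplify gyrA, parC and parC′ separately from every extract, counting Ser83 changes paired with Ser80 changes in either homolog. Because the evidence is associative, check calls by susceptibility testing of surviving cultures.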